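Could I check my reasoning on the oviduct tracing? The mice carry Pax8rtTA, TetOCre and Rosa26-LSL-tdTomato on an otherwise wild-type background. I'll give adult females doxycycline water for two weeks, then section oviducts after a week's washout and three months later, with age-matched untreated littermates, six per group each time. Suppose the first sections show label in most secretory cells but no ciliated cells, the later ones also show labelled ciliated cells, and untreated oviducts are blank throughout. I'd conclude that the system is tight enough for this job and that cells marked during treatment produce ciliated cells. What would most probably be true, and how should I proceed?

The conclusion requires that tomato in a ciliated cell at three months reflects recombination in a nonciliated ancestor during treatment. The most obvious alternative is Cre expression without doxycycline, since this reporter is sensitive and rare events accumulate with age. Blank oviducts from untreated littermates of the same genotype at both ages make that explanation very unlikely.

Direct labelling of ciliated cells is the next possibility, but it should have appeared in the first sections. Two weeks of treatment and a week of washout allow ample time for tdTomato to become visible. Lingering doxycycline could extend the pulse slightly, yet falling concentrations are unlikely to label a cell type that stayed negative under full exposure.

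A bright secretory cell might also be mistaken for its ciliated neighbour. That error would affect the early sections too, where most secretory cells are already red, so their lack of labelled ciliated cells argues against it. Finally, the marked population could contain a small progenitor subset that does most of the work. This would limit a claim that every secretory cell can make ciliated cells, but the stated conclusion concerns only cells marked during treatment.

On those results, it is very probable that the system is tight enough and that marked cells give rise to ciliated cells, whether through division or direct differentiation. The experiment should go ahead as designed.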